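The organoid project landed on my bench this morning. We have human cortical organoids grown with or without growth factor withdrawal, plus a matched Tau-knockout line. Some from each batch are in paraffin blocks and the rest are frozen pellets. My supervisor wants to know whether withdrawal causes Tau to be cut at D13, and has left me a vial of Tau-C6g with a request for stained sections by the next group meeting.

Tau-C6g can stain paraffin brain tissue that contains none of its epitope. That is known for mouse brain, on slender evidence, and the target is unidentified, so I cannot assume organoids are free of it. A clean no-primary slide would not help. A denaturing blot gives me both a size and a known cleavage product for comparison, so I will start with the pellets.

First, I will homogenize treated, untreated and knockout organoids in RIPA with protease and phosphatase inhibitors.

Next comes the essential standard. I will mix about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one-hour and four-hour digests at 37°C, keeping some Tau without enzyme.

I also need to know whether the antibody can see cleaved Tau from this material. I will hold untreated lysate at 95°C for five minutes and centrifuge it, leaving Tau in solution without the native caspases. After acetone precipitation and resuspension in caspase buffer, 100 µg gets the same digestion.

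Then I will run all the controls on SDS-PAGE with about 20 µg of each lysate. The membrane goes into Tau-C6g overnight at 4°C, at a dilution that shows cut recombinant Tau and leaves intact Tau blank. Sister membranes get Tau12 and a total Tau antibody. If the digests lose Tau12 while total Tau stays, that supports removal of the N-terminus.

I will believe a Tau-sized band that is missing from both knockout organoids and intact recombinant Tau. Blaming withdrawal also requires more signal than in untreated organoids, and would not identify the protease.

Empty sample lanes will go down as inconclusive, particularly if my organoid digest is empty too. This antibody can miss cleaved brain Tau despite a good standard, possibly through masking modifications, though that is untested.

Any sections I show will be captioned as immunoreactivity unless knockout sections are blank and preadsorption removes the signal.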